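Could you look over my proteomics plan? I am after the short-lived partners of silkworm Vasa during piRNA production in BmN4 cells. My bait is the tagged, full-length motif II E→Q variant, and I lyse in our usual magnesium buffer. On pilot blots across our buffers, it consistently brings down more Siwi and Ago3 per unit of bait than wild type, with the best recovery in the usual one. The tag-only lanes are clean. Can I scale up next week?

A hasty verdict would reject your mutant and cost you a working trap. The concern with E→Q arises when it is copied into a helicase for which trapping has never been validated. There it can weaken partner binding even while clamping RNA, so one starts with wild type and compares EDTA lysis against magnesium with and without nucleotide. Your bait is Vasa itself, and your mutant already recovers the relevant proteins better than wild type. Go ahead as planned.

1. Grow at least three independent cultures each of the mutant, wild-type and tag-only cells. Keep expression close to the pilot level, and check that the two baits are similarly abundant.
2. Lyse on ice in your usual magnesium buffer with fresh protease inhibitors. Keep the ratio of cells to buffer that worked at small scale.
3. Clear the lysates by centrifugation, equalize their total protein, and save a little of each as input.
4. Bind to the affinity beads for one hour at 4°C, scaling the bead volume with the lysate. Handle the three kinds of sample side by side.
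5. Wash three times in the same cold buffer. Then follow your facility's instructions for detergent removal and elution or digestion, reserving a small portion beforehand.
6. Blot that portion for Vasa, Siwi and Ago3. Divide each partner signal by the bait signal to confirm that recovery survived the change of scale.
7. Run the mass spectrometry and rank proteins by reproducible enrichment over the tag-only control. Compare mutant with wild type after normalizing to bait to see which proteins accumulate in the stalled complex.
8. Confirm the leading candidates by reciprocal immunoprecipitation of endogenous proteins and by pull-downs with purified Vasa. Include an RNase-treated sample if you need to know whether an association depends on RNA.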